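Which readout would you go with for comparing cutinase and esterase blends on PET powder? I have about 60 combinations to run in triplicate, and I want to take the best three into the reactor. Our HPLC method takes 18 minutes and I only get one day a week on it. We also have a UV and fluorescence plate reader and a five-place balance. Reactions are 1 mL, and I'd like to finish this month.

I'd screen by UV absorbance in the plate reader and save HPLC for the finalists. Your 180 samples would take 54 hours of HPLC before standards, and weighing powder recovered from 1 mL is too slow and error-prone.

- Use about 10 mg of sieved PET per tube, equal total enzyme, and strong buffer, such as 200 mM phosphate at pH 8. Match the reactor temperature, and include a reference cutinase in every batch.
- Sample at about 4 and 24 hours and your planned reactor harvest time, quench with an equal volume of methanol, and spin well, since fines scatter UV.
- Dilute into the linear range, often 100-fold or more, and read at 240 to 245 nm in UV-transparent plates. Include TPA standards, enzyme-only blanks and PET-only blanks.
- Rank at harvest time, since an esterase can slow depolymerization early and pay off only later by removing inhibitory MHET. Evidence for this is mixed, so check a few blends against the same amount of their cutinase alone.
- Freeze the remaining samples, then run the best six or seven blends in triplicate by HPLC. With standards, that takes about eight hours.

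UV counts TPA, MHET and BHET together, so it ranks overall depolymerization but largely misses an esterase's conversion of MHET to TPA. If TPA itself is your goal, shortlist about 20 by UV, inject one pooled sample each, and replicate the leaders on a second HPLC day.

Screen in weeks one and two, confirm in week three, and use week four to retest the winners at reactor solids loading, where rankings can change.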